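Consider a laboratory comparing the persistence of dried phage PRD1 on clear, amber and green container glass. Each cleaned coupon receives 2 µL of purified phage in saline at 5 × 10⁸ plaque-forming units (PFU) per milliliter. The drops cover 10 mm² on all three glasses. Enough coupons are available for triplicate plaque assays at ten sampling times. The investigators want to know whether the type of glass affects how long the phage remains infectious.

Most workers would begin by putting identical drops on every material and comparing the decay curves, and here that is correct. The approach misleads when drops bead on one surface and spread on another, because deposits with more infectious units per wetted area remain infectious longer. In this case every drop covers 10 mm². Each delivers 10⁶ PFU, so all three glasses start at 10⁵ PFU/mm². There is no need to confine the liquid or adjust concentrations.

The comparison proceeds in the usual way.

1. Inoculate all coupons from one well-mixed suspension, alternating among glass types so that handling order favors none of them.
2. Elute three coupons of each type immediately. These establish starting recovery and confirm that titers begin several logs above detection.
3. Hold the remaining coupons together at fixed temperature and humidity, and note when the drops dry.
4. At each sampling time, elute three fresh coupons of each type using the same volume and technique. Count plaques, and space the sampling so that it continues until titers fall below detection.
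5. For each glass, fit log titer against log time. Leave out time zero, which has no logarithm, and allow the curve to bend. Treat negative assays as values below the limit rather than as zeros.
6. Estimate when each curve crosses the same detection limit. Report those times and their differences with confidence intervals, together with the dose, wetted area and storage conditions.

The results can be read directly. If one glass loses infectivity clearly sooner, the difference can be attributed to that material under the conditions used, although the experiment does not identify the mechanism. If no difference is resolved, the intervals show how large an effect could have been missed. The conclusion applies to purified phage dried from saline at this loading, and soiled or continuously wet containers would need their own tests.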